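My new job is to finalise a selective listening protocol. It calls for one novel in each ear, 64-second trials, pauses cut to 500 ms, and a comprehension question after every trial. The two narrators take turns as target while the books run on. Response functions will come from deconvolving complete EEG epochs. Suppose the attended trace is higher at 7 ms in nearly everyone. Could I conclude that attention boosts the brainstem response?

I'd be using timing to identify a source, while the stimulus contains breaks that excite a much stronger one. That's unsafe after deconvolution, which can drag a late, broad response into early and even negative lags. Consistency across people wouldn't help, since everyone would get the same breaks.

Those 500 ms pauses evoke cortical responses at offset and onset, and their size depends on attention. My higher point at 7 ms might be an unchanged wave V riding on their smeared remains. And as the books run on, attended and ignored passages are never the same, which can change amplitude by itself. So I couldn't draw that conclusion.

I'll rewrite the protocol so that each passage is played twice, once attended and once ignored, with order counterbalanced. Then I'll zero the EEG during every silence over 490 ms in either ear's track, keep the timing, and compute both functions from those data. I'll plot long negative lags with and without masking, and interpret wave V only when the slow separation has gone.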